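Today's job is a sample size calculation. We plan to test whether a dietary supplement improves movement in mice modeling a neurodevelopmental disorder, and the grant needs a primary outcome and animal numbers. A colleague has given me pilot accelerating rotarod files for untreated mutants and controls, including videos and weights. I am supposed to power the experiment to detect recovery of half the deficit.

Ordinarily I'd take one latency and halve the genotype gap, but either standard latency could misdirect this experiment. Time to first passive rotation omits holding on, so it might leave almost no deficit to rescue. Time to fall includes it, but I might promise better coordination when the deficit concerns grip or motivation.

First I need three things from each video: when the mouse first rides a full circle, how many circles it rides, and when the trial ends. Walking time stops at that first circle, or at the end if there is none. The rest is remaining time. Their mean genotype gaps sum to the overall gap.

If walking carries the deficit, I'll power on that. If mutants walk comparably but circle less and drop sooner, I'll use remaining or total time and describe the aim as improved holding on, with weight and grip checks. The walking confidence interval must exclude a meaningful loss before I call walking normal.

Then I'll calculate numbers from half the chosen gap and the variation among animal means. The new protocol will keep all three measurements.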